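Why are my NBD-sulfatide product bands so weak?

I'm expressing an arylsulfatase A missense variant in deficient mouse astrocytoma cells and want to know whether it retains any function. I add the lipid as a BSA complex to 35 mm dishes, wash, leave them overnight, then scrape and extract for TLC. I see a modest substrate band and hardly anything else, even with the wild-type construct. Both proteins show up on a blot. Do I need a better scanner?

Your scanner is probably fine. Cells export most of the labeled products, so your bands went out with the overnight medium. BSA is also a weak carrier for this lipid. Being negatively charged, sulfatide can ride on a DNA transfection reagent, for around three to four times the uptake.

Dissolve 5 nmol dry NBD-sulfatide in 1.5 µL methanol, add 1.5 µL FuGENE HD, mix, and transfer to one dish in phenol red-free medium. After 6 hours at 37 °C, wash and refeed. **Collect that medium 18 hours later.** Bind it to conditioned C18, wash with 4 mM HCl, elute with 1:1 chloroform/methanol and dry. Run the redissolved lipids with NBD standards in chloroform/methanol/acetic acid (190:9:1).

Empty-vector cells should release almost no product. Call the variant active only if galactosylceramide exceeds that control, as fatty acid can come from another route.

The loading advantage isn't widely confirmed, so keep some BSA dishes initially and compare viability and sulfatide per milligram of protein. Confirm internalization under the microscope too.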